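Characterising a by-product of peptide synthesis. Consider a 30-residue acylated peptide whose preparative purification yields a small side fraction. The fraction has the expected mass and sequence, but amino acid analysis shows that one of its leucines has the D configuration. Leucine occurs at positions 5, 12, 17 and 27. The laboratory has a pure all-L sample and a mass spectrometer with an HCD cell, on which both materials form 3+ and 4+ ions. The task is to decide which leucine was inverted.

Epimers yield fragments of equal mass but not always of equal abundance. A central D-residue can enhance cleavage a bond or two towards the C-terminus, and the enhancement is best read from doubly charged y ions.

The decisive choice is which precursor to isolate. Proton mobility seems to favour 3+, because tightly held protons might let conformation govern cleavage. That argument is unreliable: the local enhancement can be clear from 4+ and missing from 3+, for reasons not yet understood. Even an unbroken reference ladder says nothing about this sensitivity. With a scarce acylated peptide of this size, select 4+. With an unrelated peptide, first compare charges using a known central epimer.

Acquire some twenty spectra from each material under the same conditions, beginning at a normalised collision energy of 20%. The useful range is roughly 15–30%, and the best value is the one that maximises contrast between the materials. Assign the b and y ions within 10 ppm, preserving their separate charges. For each spectrum, calculate

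I = fragment intensity / sum of all assigned fragment intensities.

Then, for each y²⁺ ion, calculate

ΔI = mean I of the by-product − mean I of the all-L sample.

Judge each value against replicate variation by a t-test, and make sure that independent all-L measurements give ΔI near zero. Plot the values against cleavage position, 30 − n, and locate the greatest significant increase. The D-residue is expected at that position or immediately before it. Thus an increase at y12 would indicate residue 17 or 18. Because the offset varies, one would report about 16–18 and test synthetic D-leucine 17.

Inversion at 5 or 27 would probably leave no clear mark, so a featureless plot is inconclusive. These rules rest on limited evidence, and new sequences, short peptides and multiple inversions each require checks with standards.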